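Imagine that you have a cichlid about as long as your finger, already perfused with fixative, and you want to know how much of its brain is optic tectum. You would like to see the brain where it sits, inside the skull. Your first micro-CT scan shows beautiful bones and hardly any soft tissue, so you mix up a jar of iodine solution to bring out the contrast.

Remove both lenses before that head touches the jar. Make a little incision where the cornea ends, cut the attachments and gently lift each lens away, leaving the eye cup behind so that nothing pulls on the brain. Why bother? Lenses soak up so much iodine that they harden the X-ray beam, and the tissue between them can look darker than it really is, however carefully you calibrate. Then put your scalpel down. The skull can remain unopened, because with fresh solution daily, iodine reaches this brain in a few days.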